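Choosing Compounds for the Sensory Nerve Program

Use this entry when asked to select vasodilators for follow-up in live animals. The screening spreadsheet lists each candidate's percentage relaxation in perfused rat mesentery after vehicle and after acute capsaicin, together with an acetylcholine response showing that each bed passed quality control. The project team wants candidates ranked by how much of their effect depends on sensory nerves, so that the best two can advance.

Do not rank on the raw loss after capsaicin, which can put a purely endothelial dilator first. Capsaicin releases calcitonin gene-related peptide (CGRP), which can shut down most stimulated nitric oxide (NO) production within an hour. Beds still pass quality control because prostanoids take over. Run these steps with time-matched vehicle controls.

1. Measure NO-dependent relaxation before capsaicin and at the screening time. Perfuse 10 µM indomethacin for 15 minutes and keep it present, contract with 70 mM KCl replacing equimolar sodium, then give 100 nM acetylcholine for one minute. Both prostanoids and hyperpolarization must be removed to reveal NO loss. Use companion beds, because potassium excites nerves.

2. Apply the NO donor SNAP at 300 nM for two minutes. If it works while acetylcholine weakens, the deficit is endothelial. Record this as a treatment effect without discarding beds.

3. Retest candidates under phenylephrine, with and without 100 µM nitro-L-arginine for at least 45 minutes, to establish their NO dependence. Include indomethacin, since blockade beyond an hour recruits prostanoids too.

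4. With both inhibitors present and tone matched, calculate percentage relaxation after vehicle minus percentage relaxation after capsaicin. Rank provisionally on this difference, because both groups now lack NO. Mark candidates whose difference vanishes as unresolved, since they could use endothelial NO alone or nerves and NO in series.

5. Confirm the leaders without capsaicin pretreatment, using the antagonist CGRP(8–37) at 300 nM. Alternatively, test seven days after topical 10% phenol denervation of the superior mesenteric artery, with shams. Verify that denervation removes capsaicin dilation but spares CGRP dilation, and remember that phenol also damages sympathetic nerves.

6. Label candidates lacking these controls "capsaicin-sensitive," because either mechanism remains possible.

This precaution rests on one laboratory's work in male rat mesentery. Step 1 shows whether it applies to our beds.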